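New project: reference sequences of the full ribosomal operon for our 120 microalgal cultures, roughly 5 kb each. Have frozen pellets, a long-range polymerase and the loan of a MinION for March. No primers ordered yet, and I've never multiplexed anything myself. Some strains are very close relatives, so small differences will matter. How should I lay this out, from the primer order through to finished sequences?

I'd amplify each culture with tagged primers and sequence one pooled ligation library on an R10.4.1 flow cell.

Choose published primers near the start of 18S and far into 28S, check them against your algal groups, and test them untagged on eight diverse strains now. Then order 12 forward and 12 reverse versions with published 24-base nanopore barcodes and a few padding bases outside. That gives 144 combinations, enough for blanks, replicates and a few left unused. If tags spoil amplification, use plain primers with the 96 native barcoding kit in two batches.

Extract with brief bead beating and CTAB or a plant kit. Run 25 µl PCRs with 1 to 10 ng of DNA, about 25 cycles and five minutes of extension, as overcycling makes chimeras. Check all products on a gel, expecting introns to lengthen some. Pool roughly equimolar amounts, clean with 0.6× beads, and have this finished by February.

Load according to the kit protocol and aim for at least 500 reads per strain. Basecall at super accuracy, demultiplex strictly on both tags with minibar, cluster with NGSpeciesID to remove contaminants, and polish with Medaka. The safe edit distance depends on your tags and read quality, so try several and stay below the one where the share of reads in unused combinations jumps. Resequence thin strains rather than loosening it further, since misassigned reads can corrupt a consensus and clustering won't separate close relatives.

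Map the reads back, because rDNA copies can vary within a strain and a consensus hides that. Include independent duplicate PCRs of your closest relatives, and confirm decisive differences by Sanger, especially in homopolymers. Keep the raw data when you return the MinION.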